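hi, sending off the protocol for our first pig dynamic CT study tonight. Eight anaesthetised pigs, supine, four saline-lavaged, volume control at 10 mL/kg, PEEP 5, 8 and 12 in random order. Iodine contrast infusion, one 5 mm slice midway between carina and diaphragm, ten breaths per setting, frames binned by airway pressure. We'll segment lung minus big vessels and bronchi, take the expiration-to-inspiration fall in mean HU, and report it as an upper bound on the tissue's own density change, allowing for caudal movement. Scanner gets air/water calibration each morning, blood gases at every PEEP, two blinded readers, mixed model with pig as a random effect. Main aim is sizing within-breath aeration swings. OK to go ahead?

The scanner holds its plane still while the lung slides through it, so our two frames contain different tissue. The measured fall in HU is therefore the tissue's own change plus the density difference between the tissue that leaves and the tissue that arrives. To call it an upper bound, we need to know the sign of that second term.

During inspiration, more cranial lung enters the slice. If it is better aerated, as is plausible in a supine pig with dorsocaudal collapse, motion exaggerates the fall and the bound holds. But lavage injury is patchy, and the section also crosses lobes and changes shape around the heart. If denser lung arrives, motion hides part of the swing. As a rough illustration, a true fall of 60 HU would read as 40 if the incoming tissue were 20 HU denser. Displacement could readily match our 5 mm thickness, and both PEEP and lavage alter the local gradient, so the error need not cancel between settings or groups.

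The other worries look smaller. Iodine raises tissue attenuation, and inflation tends to squeeze out enhanced blood, but both should enlarge the fall, which is compatible with an upper bound. Slow contrast accumulation matters little within a breath, and random PEEP order spreads its longer-term effect. Scanner offset subtracts out. Pressure binning is adequate for the extremes, provided we keep the inspiratory and expiratory limbs distinct.

I would go ahead with one addition: a short thin-slice volume around the chosen level during end-expiratory and end-inspiratory holds, at each PEEP in each pig. Registering these gives us the sign and approximate size of the motion error, although holds allow some extra recruitment or collapse. We should claim an upper bound only where that check supports it. I am confident the bound is not guaranteed, though it may well hold in most animals.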